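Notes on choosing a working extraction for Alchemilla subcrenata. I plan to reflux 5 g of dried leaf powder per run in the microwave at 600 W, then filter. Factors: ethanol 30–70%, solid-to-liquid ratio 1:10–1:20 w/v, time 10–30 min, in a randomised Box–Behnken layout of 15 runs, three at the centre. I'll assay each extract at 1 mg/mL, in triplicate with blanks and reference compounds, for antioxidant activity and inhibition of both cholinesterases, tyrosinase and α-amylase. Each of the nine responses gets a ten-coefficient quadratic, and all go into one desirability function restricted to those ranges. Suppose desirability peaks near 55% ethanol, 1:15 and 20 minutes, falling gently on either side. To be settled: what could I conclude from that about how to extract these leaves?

Let's follow the active material out of the leaf. Some dissolves, some stays in the tissue, and some remains in the wet filter cake, proportionally more at 1:10. During heating, tannins and flavonoid glycosides may partly hydrolyse or oxidise. Could that mislead us? Reflux limits solvent loss and holds the temperature near boiling, and any degradation is part of the process we are optimising. Severe losses would show as a steep decline with time, whereas we see a gentle one.

Next we bring every extract to 1 mg/mL, which removes the information about how much was extracted. A run that dissolves extra sugar can look weaker despite recovering just as much active material. Yield could plausibly vary by tens of percent, enough to shift a gentle optimum if we wanted total activity per gram of leaf. For choosing a potent extract, though, equal mass is the right comparison, and weighing the dried extracts would answer the other question.

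Finally, nine fitted responses become one score, so the peak depends on their weighting and can hide individual preferences. But it lies almost at our replicated centre, where we have direct measurements, and a small shift would cost little.

Provided the fits are adequate, we can adopt about 55% ethanol, 1:15 and 20 minutes as a sensible, forgiving compromise for activity per milligram of extract, at 5 g and 600 W within these ranges. Nearby settings should perform similarly, although this need not maximise yield or any single activity. We would confirm it with a run at those settings, recording the yield.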